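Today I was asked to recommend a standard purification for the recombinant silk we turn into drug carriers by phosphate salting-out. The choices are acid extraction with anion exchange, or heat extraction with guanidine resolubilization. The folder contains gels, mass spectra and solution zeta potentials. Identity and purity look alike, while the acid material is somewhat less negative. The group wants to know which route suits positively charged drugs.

Everything in this folder describes the protein before assembly, and I need to know what it becomes afterward. The less negative acid stock could yield spheres around twice as negative, with doxorubicin loading higher by roughly two thirds. Folding or nonprotein contaminants might be responsible. Little evidence exists beyond one protein, so I must test ours.

First I will compare stock folding by infrared spectroscopy at equal concentrations, since finished spheres can conceal a beta-sheet difference. Then I will add each stock to ten volumes of 2 M potassium phosphate, pH 8.

My recommendation will rest on sphere zeta potential in 10 mM NaCl and, above all, measured loading. I will leave 1 mg of spheres overnight in 1 ml of 25 µg/ml drug and divide the drug mass removed from solution by sphere mass. If a neutral compound shows no corresponding gain, charge probably contributes, although hydrophobic binding may too.

The protocol must also specify guanidine exposure. Precipitation and redissolution in guanidine thiocyanate can erase the size and texture differences, with unknown consequences for charge and loading.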